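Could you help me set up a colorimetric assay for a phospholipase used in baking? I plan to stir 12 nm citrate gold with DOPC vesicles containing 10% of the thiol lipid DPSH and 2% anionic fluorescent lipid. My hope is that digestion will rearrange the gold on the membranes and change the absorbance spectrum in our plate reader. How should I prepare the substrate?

Make your vesicles positive before they meet the gold. Your present membrane is negative and repels citrate gold, so the thiols will not capture it and the enzyme will have no coating to disturb.

Extrude 63% DOPC, 25% cationic DOTAP, 10% DPSH and 2% fluorescent lipid by mass in 10 mM Tris. Stir 100 µL at 3 mg/mL with 220 µL of gold (about 1 mM gold atoms) for 2 h. Test DPSH-free vesicles before claiming covalent anchoring.

Temporary acidification is the alternative if your enzyme cannot tolerate positive membranes. Start with DOTAP.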